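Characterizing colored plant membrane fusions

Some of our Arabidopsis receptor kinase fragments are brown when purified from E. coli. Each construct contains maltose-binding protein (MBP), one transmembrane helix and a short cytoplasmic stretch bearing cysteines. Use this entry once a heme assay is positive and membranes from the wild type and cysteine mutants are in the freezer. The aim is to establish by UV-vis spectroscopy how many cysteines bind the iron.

Begin with Triton X-100 and run a second detergent alongside it before assigning ligands. A mild detergent can disrupt an iron–cysteine bond and still yield colored protein, so a single preparation may give too low a count.

1. Make fresh Triton and keep it cold and dark, since peroxides distort heme spectra.
2. Suspend wild-type membranes in 50 mM Tris, pH 7.4, 150 mM NaCl, and divide them so that the starting material matches.
3. Extract for one hour at 4°C with either 1% Triton or 2% dodecyl maltoside (DDM). Remove insoluble material at 40,000 × g for 30 minutes.
4. Use amylose columns equilibrated and washed with 0.1% Triton or 0.2% DDM, adding 10 mM maltose to elute. MBP engineered for tighter amylose binding tolerates DDM's maltose headgroup.
5. Scan against the corresponding elution buffer. Assay protein separately, because Triton obscures 280 nm while leaving the Soret region readable.
6. Compare shapes. Maxima near 370 and 450 nm indicate probable bis-thiolate ligation. One maximum at 370–385 nm suggests a single thiolate, and a 450 nm shoulder may mark a partly disrupted bis-thiolate site. Maxima near 360 and 421 nm suggest thiolate with a nitrogen donor.
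7. Where the detergents disagree, purify wild type and mutants side by side in the one that keeps the six-coordinate spectrum. Otherwise, the wild type may already look mutated. Score shape rather than color, and report both conditions.
8. Verify that heme and protein coelute on gel filtration, since free hemin mimics a single thiolate. Add imidazole to a spare aliquot, where 360 and 421 nm bands support a remaining cysteine. Confirm by electron paramagnetic resonance.

Triton's advantage has little evidence behind it, and some fragments tolerate both detergents, so repeat the comparison for each construct. These tests establish neither native coordination nor whether both ligands belong to one subunit.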